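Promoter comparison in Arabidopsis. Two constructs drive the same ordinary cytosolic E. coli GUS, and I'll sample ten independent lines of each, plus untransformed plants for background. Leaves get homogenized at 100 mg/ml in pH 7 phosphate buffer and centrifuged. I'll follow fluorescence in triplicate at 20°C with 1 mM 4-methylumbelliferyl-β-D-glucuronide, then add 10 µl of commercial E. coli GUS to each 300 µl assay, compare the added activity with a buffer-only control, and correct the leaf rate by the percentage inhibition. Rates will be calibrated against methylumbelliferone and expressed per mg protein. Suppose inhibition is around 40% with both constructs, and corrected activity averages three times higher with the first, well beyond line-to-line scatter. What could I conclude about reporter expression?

Your correction depends on the added enzyme experiencing the same inhibition as the enzyme made in the leaf. That could fail with a fusion protein or a version modified in the secretory pathway, but yours is ordinary cytosolic E. coli GUS, tested against essentially the same enzyme in the same extract. At 40% inhibition, both constructs' rates are divided by 0.6, so the threefold difference is already present in the uncorrected data. To create it artificially, one set of extracts would have to retain three times as much of its activity, say 60% against 20%, and your spikes would have shown that. The added volume dilutes the assay by only about 3%, equally for both.

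I also considered the fluorescence readout. Methylumbelliferone is much less fluorescent at pH 7 than in alkaline stop solution, and leaf extract can absorb some of the light, so part of your apparent inhibition may be quenching. However, the spike measures the combined loss, and it is similar for both constructs. Standards read in the same pH 7 buffer will give the right scale, and any shared calibration error would leave the ratio intact. Endogenous plant glucuronidase is low at neutral pH and is covered by your untransformed plants.

You could conclude that the first construct gives about three times as much active GUS per mg of soluble leaf protein, and so about threefold higher reporter expression under these conditions. With ten independent lines each and a difference well beyond their scatter, insertion effects are an unlikely explanation. If the constructs are otherwise matched, it is reasonable to attribute the difference to the first promoter fragment, including any untranslated leader it carries, being stronger in leaves at the stage you sampled.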